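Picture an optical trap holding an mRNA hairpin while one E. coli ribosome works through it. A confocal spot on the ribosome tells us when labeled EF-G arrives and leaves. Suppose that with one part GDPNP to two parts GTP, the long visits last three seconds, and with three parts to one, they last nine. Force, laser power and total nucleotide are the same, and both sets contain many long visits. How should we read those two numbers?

Begin by testing the difference, before anyone averages it away. Time release from the ribosome's step, and fix the normal-release components using a run with GTP alone. Now fit both mixtures by maximum likelihood, once with a common stall lifetime and once with two, letting the stall fractions differ and censoring truncated visits. Measure the bleaching lifetime too, because bleaching shortens the longest visits and could make the gap look smaller than it is.

Why go to this trouble? You might expect extra analog to produce more stalls, each of the same kind and length. But a complex that ends independently of free nucleotide has the same lifetime in every mixture. With EF-G on these ribosomes, escape does depend on the mixture, and stalls can lengthen severalfold. The likely explanation is that GTP slowly replaces the analog on the bound factor, although these two numbers would not prove that.

So if separate lifetimes clearly fit better, conclude that neither number is intrinsic. Quote each with its GDPNP and GTP concentrations, and record long enough to catch the slowest releases.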